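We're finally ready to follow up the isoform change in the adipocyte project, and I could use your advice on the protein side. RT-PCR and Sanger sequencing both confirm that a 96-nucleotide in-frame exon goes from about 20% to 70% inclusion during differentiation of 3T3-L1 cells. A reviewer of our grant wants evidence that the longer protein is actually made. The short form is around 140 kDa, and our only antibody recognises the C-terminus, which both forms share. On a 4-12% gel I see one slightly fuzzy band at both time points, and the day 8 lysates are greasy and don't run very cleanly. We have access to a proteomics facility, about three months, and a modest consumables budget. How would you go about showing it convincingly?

I would use targeted mass spectrometry (parallel reaction monitoring, PRM), supported by a better western. The exon adds only about 3.5 kDa, so your fuzzy band could easily contain both forms.

1. Digest both sequences in silico with the facility this week. Look for unique peptides of about 7 to 25 residues within the exon or across its junctions, ideally without methionine. If trypsin gives none, consider Glu-C or chymotrypsin.

2. Order heavy labelled standards now, since they can take a month. Get two inclusion peptides, one spanning the skipping junction and two shared ones. Crude peptides are adequate for identification and fold changes, but absolute isoform ratios need quantified standards.

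3. Collect three or four independent differentiations at days 0 and 8, with matched RNA. Spin lysates at 16,000 g for 15 minutes at 4°C, withdraw the liquid beneath the fat, and repeat twice. Methanol/chloroform precipitation removes the remaining lipid for gels or digestion.

4. Pilot one day 8 sample, submitting a gel slice covering about 125 to 160 kDa, which also ties the peptides to full-length protein. If the signal is weak, immunoprecipitate from 1 to 2 mg of unprecipitated lysate with your antibody, which should capture both forms.

5. Run the full set, normalising isoform peptides to shared ones. Coelution with the standards and matching fragment ratios should satisfy the reviewer, especially if inclusion rises as skipping falls.

6. Meanwhile, run 10 to 20 µg of delipidated lysate on a 3-8% Tris-acetate gel until the 100 kDa marker nears the bottom. If a doublet appears, an siRNA against the exon should selectively deplete the upper band. Try phosphatase or PNGase F if modifications could explain lingering fuzziness.

If no usable peptide exists, rely on that siRNA western, with both cDNAs expressed as size standards. An exon-specific antibody is worthwhile for later localisation work, but would probably take your whole three months.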